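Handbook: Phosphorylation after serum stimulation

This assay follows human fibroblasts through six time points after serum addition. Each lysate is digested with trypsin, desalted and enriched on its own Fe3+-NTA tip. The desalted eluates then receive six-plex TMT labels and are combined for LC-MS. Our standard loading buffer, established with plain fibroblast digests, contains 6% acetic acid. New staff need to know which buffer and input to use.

1. Confirm the order of work. Phosphopeptides that already carry TMT can slip through Fe3+-NTA in 6% acetic acid, so they call for 0.5% acetic acid, near pH 3, and a recovery check with labeled material. In this assay, the peptides are still unlabeled when they meet the resin.
2. Load the usual amount in the standard 6% buffer, because the recovery established for plain digests applies.
3. Wash, elute and desalt as usual, then label and combine. Tags attached after elution cannot affect binding to the tip.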